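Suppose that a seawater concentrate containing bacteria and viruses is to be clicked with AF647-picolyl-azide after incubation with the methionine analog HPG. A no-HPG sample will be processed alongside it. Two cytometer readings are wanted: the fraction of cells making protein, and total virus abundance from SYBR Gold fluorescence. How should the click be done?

Chlorophyll can mimic AF647, but the no-HPG sample accounts for it.

More interesting is that one reaction will label objects of very different sizes. The smallest collect the least dye, and may vanish into noise when judged by it. New virions can suffer this after a brief click, so sorting them by AF647 calls for about six oxygen-free hours with 0.1 µM dye.

They may well label poorly here too. Yet they are counted by their nucleic acid stain, so a virion contributes equally to the total whether its AF647 is bright or undetectable. Only the cells are judged by the click, and cells usually label adequately in half an hour. Use the ordinary 30-minute reaction for both samples, then wash, counterstain and count.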